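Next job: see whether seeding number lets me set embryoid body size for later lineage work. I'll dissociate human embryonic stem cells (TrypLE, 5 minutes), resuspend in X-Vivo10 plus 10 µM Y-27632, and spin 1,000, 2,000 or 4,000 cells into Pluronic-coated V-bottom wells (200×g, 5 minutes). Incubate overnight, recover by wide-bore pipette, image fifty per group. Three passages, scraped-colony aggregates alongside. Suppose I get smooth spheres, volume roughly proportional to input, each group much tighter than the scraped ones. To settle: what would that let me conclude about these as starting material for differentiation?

I start from what conventional embryoid body formation relies on. Scraped colony fragments arrive with their cell contacts intact, which matters because isolated human embryonic stem cells tend to die through ROCK-driven contraction. Single-cell aggregation comes more naturally to mouse cells, which tolerate dissociation. Here, Y-27632 supplies the missing tolerance, the spin promptly restores contact, and Pluronic stops the plastic competing for attachment.

Could that handling leave intact spheres that have lost developmental potential? It would have to cause a lasting change in most surviving cells. Five minutes of TrypLE, 200×g and overnight ROCK inhibition are essentially routine passaging conditions, after which these cells remain pluripotent. The usual injury is death, and heavy death would tend to give ragged, undersized or variable aggregates. Smooth spheres that scale with input across three passages argue against that, and I see no good reason to expect a selective loss of potency.

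I also wonder whether the larger spheres would starve in the middle. Allowing roughly 2 picolitres per cell, I estimate diameters of about 160, 200 and 250 µm. Those radii are around or below ordinary oxygen diffusion distances, so substantial core death overnight is unlikely, although gradients will develop as they grow. Proportional volumes indicate a similar incorporated fraction in each group, without meaning that every cell was incorporated.

I would conclude that seeding number reproducibly sets initial aggregate size over this range, with much better uniformity than scraping, and that these are suitable starting material for the lineage work. Each doubling of input should increase diameter by about 26%. I would expect them to differentiate, while leaving lineage yields and the best size to be measured in those later experiments, since the images establish only size and shape.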